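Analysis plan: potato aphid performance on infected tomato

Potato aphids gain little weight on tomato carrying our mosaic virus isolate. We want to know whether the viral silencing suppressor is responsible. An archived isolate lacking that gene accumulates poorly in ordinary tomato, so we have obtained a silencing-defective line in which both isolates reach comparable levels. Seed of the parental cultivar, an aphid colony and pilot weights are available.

Attribution will rest on why growth falls in each treatment. The mutation that matches titers could also turn a plant that deters feeding into one that is toxic, with identical weights. Similar growth will therefore neither validate the line nor clear the suppressor.

**Design.** Both tomato genotypes will receive mock, intact and deletion inoculations, with titers verified.

**Growth.** At least 24 day-old nymphs per treatment will be weighed before and after five days. Relative growth rate is (ln final weight − ln initial weight)/days.

**Recovery.** All groups, including mocks, will move to healthy parental plants for a second interval. Recovery means regaining the growth rate of transferred mocks from the same genotype.

**Feeding.** About 15 separate adults per treatment will provide 12-hour electrical penetration graphs. Phloem ingestion time will be compared with matching mocks overall and in each half, to catch late differences.

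**Chemistry.** We will measure any candidate deterrent and test whether resistance disappears in plants unable to make it.

**Classification.** Where growth falls, reduced ingestion with recovery will count as deterrence, and normal or increased ingestion without recovery as toxicity. Other patterns will be reported as ambiguous.

**Primary decision.** Intact virus in the parental cultivar is the reference. If the deletion isolate reproduces that mechanism at restored titer, the suppressor is unnecessary as a trigger, although it may support accumulation. A different mechanism produced by intact virus only in the defective line will be reported as a latent activity that does not explain normal infection.

**Confirmation.** We will test plants expressing viral proteins singly and in pairs, including any overlapping protein truncated by the deletion, because one protein can cancel another's effect.

**Limits.** Support for these criteria comes from one Arabidopsis ecotype and one aphid clone, and effects vary with virus strain, so the tomato mechanisms must be established here. These assays neither identify a toxin nor measure transmission.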